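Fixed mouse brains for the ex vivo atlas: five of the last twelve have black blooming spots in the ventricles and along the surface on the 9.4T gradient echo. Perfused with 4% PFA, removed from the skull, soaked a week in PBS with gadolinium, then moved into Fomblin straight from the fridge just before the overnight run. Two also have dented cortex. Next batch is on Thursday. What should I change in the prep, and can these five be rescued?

Those spots are almost certainly air bubbles, trapped during transfer or released as cold liquid warms in the magnet. Residual blood is the alternative, but it follows vessels and stays put between scans. The dents probably come from extraction or a tight holder.

For Thursday, degas the soak solution and Fomblin, and let both the brains and Fomblin reach room temperature over several hours. Put the brains, submerged in buffer, under gentle vacuum for 15 to 30 minutes without letting it boil, then release slowly. Wick off surface buffer briefly without draining the ventricles, lower them into Fomblin, and rotate and tap before sealing without headspace. Brains float in Fomblin, so restrain them gently.

For any not yet dissected, leave the skull on, which protects the cortex and keeps air out, although gadolinium may need longer to penetrate. Run a five-minute gradient echo before committing to the night, leaving time to remount.

The five are probably recoverable. Return them to degassed PBS with the same gadolinium concentration for a day or two, apply vacuum as above, and rescan. Spots that move or shrink were air. For stubborn ones, a spin echo or shorter echo time reduces blooming, and you can mask the remainder. Dents in fixed tissue usually persist, so leave those two out of the shape template.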